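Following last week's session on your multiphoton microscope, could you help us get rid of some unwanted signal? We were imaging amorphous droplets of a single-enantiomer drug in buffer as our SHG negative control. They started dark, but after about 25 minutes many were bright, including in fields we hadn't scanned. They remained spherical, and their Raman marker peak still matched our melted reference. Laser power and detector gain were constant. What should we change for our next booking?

Your droplets are most likely crystallising, so the signal is real. Single-enantiomer crystals are almost always SHG active, and bright unscanned fields argue against laser damage. Droplets can stay spherical as they crystallise, and another polymorph can share the melt's marker position. There may also be too little crystal for Raman to detect.

Next time, prepare droplets at the microscope, image within ten minutes, and bring a dry, freshly quenched film as your negative control. For longer runs, try predissolving about 0.1 mg/mL HPMC or PVP, checking against a polymer blank.

Keep power and gain unchanged, and bring crystalline drug as a positive control. To confirm, check that the emission is narrow, at half the excitation wavelength and polarisation dependent. Broad emission would indicate fluorescence, calling for a narrower filter. Compare bright droplets' whole Raman spectra with melt and crystal references. Peaks matching neither suggest another form, which powder diffraction can confirm. Record the onset time too, since your experimental samples may also be crystallising.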